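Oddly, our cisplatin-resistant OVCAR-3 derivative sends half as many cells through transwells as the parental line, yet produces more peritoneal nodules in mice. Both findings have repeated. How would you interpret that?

I'd believe both results. Most likely, the resistant cells are better at surviving or implanting in the peritoneum, and that outweighs any loss of motility. Ovarian cancer cells are carried around the abdomen by fluid, so they have little need for what a transwell measures, especially if you inject them intraperitoneally.

I'd test these explanations in order:

1. They survive better in suspension. Cisplatin selection can raise the threshold for apoptosis and favor protective aggregates. Culture both lines on ultra-low attachment plates for 72 hours, then compare viable cell number, annexin V staining and spheroid formation.

2. They adhere better. Stickier cells could implant efficiently while crossing pores poorly, which would explain both findings. Add labeled cells to a mesothelial monolayer, wash after 30 to 60 minutes, and count those remaining. Follow up with a spheroid clearance assay if they differ.

3. They establish colonies more efficiently. Compare ordinary growth curves with limiting dilution sphere formation, since a slow-growing line can still contain more founding cells.

4. The transwell understates their motility. Resistant cells can be larger or less responsive to serum, or may hold each other on top of a crowded membrane. Measure their diameter and track them by time-lapse. Normal speed would point toward pore size, chemotaxis or cohesion.

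Start with the suspension and adhesion assays, which fit into a week. On your next transwell, also look at the top before swabbing. If the resistant cells clump more, run both lines at 20,000 and 200,000 per 24-well insert and fix them together at the earliest countable time. A gap that shrinks or reverses with sparse seeding would suggest that cohesion is holding the cells back. Keep both lines off cisplatin for a week or two beforehand, as recent exposure can itself suppress migration, and confirm that their STR profiles match.

If nothing separates them in culture, compare viable tumor cells in peritoneal lavage and omentum one to three days after injection. An early advantage supports survival or attachment, whereas later divergence supports outgrowth. Check total tumor weight in your existing data too, since more nodules at a similar burden would favor better seeding.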